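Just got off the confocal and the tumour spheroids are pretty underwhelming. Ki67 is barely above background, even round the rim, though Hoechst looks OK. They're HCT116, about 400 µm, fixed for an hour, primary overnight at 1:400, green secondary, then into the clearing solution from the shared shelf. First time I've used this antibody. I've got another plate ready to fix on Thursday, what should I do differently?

Test the antibody and the clearing solution before committing Thursday's plate. The rim of an HCT116 spheroid should be full of Ki67 and is easy to reach, so longer incubation alone is unlikely to help. My first suspect is the untested staining conditions, followed by the clearing solution dimming your green dye. Find out what's in that bottle, since iohexol (Histodenz, used in RIMS) and related iodinated agents dim Alexa 488 and FITC, especially at high concentrations.

Check that the primary recognises human Ki67 and the secondary matches its host. Then fix subconfluent HCT116 on coverslips as you did the spheroids, permeabilise with 0.5% Triton for 15 minutes, and try 1:100, 1:400 and no primary. Image in PBS, then again after your usual clearing time.

If only 1:100 works, use that. If both are weak, try citrate retrieval (pH 6, 95°C, 15 minutes), then a proven secondary and an established clone such as MIB-1 or SP6. If clearing kills the signal, switch to fresh fructose-glycerol, which is iodine-free, or try an Alexa 647 secondary. If everything is bright, the spheroids probably needed more permeabilisation.

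On Thursday, fix recently fed spheroids in 4% PFA for an hour. They'll keep for a week in PBS at 4°C while you test. Permeabilise in 0.5% Triton for three hours, block, then allow two days in primary (1:100 if untested) and overnight in secondary. Leave a few uncleared for comparison, and save some for cryosections as a fallback.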